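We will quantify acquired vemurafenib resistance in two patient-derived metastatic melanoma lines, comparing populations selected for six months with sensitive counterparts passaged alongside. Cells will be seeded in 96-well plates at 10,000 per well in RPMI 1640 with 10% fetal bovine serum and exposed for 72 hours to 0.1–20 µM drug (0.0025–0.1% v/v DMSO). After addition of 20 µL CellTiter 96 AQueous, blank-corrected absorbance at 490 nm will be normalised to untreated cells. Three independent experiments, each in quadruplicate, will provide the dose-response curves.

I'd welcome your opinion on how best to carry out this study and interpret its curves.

Treated wells differ from untreated wells in solvent as well as drug, and because DMSO rises with dose, normalisation does not cancel it. However, 0.1% usually has little effect on melanoma cells, and the concentration near a sensitive line's IC50 will be much lower. It is very unlikely to create a severalfold shift, and a 0.1% vehicle control can confirm this.

Selected cells may also reduce more or less tetrazolium per cell. A constant difference cancels when each population is normalised to its own untreated wells, provided absorbance remains linear with cell number. Growth rate cancels less completely, since slower cells can look less sensitive to a cytostatic drug. This matters mainly for small shifts, and a time-zero plate allows correction.

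The study can proceed as designed. Seed both populations without maintenance drug, keep untreated wells subconfluent, and use the same development time within the linear range. Fit each experiment separately and report the IC50, plateau and resistant-to-sensitive IC50 ratio for each line, giving greater than 20 µM where inhibition never reaches half. A reproducible severalfold rightward shift demonstrates acquired resistance, with the signal reflecting viable metabolic activity without distinguishing arrest from death.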